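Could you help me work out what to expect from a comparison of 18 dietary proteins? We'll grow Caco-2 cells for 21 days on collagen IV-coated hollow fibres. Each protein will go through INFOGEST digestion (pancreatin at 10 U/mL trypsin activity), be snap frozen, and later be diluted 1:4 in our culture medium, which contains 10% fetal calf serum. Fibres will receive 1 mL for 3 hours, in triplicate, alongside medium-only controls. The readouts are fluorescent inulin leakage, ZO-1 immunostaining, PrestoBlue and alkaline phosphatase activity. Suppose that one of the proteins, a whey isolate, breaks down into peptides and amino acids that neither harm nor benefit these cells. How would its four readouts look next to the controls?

Your cells will meet the digestion fluid as well as the whey products, so the question is whether that fluid does anything after dilution. Snap freezing preserves pancreatic proteases, which could in principle loosen junctions and strip cells from the collagen over three hours. However, you are using a tenth of the standard INFOGEST trypsin activity, and fourfold dilution leaves 2.5 U/mL. That is roughly 10–15 µg/mL of active trypsin, or about 0.5 µM. The final 7.5% serum supplies roughly a few micromolar of protease inhibitors, which act within minutes and should cover the trypsin and most accompanying chymotrypsin and elastase. Milligrams per mL of competing protein and peptides further protect the cells.

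Bile has a narrower margin. Assuming the standard 10 mM, you will have about 2.5 mM, far more than the serum albumin can bind. That much free deoxycholate would be damaging, but bile consists mostly of milder conjugated salts, partly held in mixed micelles, and mature Caco-2 monolayers generally tolerate low millimolar amounts for a few hours. A slight permeability increase is possible, depending on the bile preparation, but barrier collapse is less likely.

Diluting the medium should matter little. Three quarters of its nutrients and buffering remain, which is ample for three hours, and even a digest 100 mOsm/kg away from isotonic would shift the mixture by only 25.

I would expect the whey fibres to look much like the controls, with similarly low inulin leakage, continuous ZO-1 at cell borders, and PrestoBlue and alkaline phosphatase near 100% of control, measured after rinsing off the digest. A protein-free digest would confirm tolerance of your bile batch and help you attribute any effects among the other 17 proteins.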